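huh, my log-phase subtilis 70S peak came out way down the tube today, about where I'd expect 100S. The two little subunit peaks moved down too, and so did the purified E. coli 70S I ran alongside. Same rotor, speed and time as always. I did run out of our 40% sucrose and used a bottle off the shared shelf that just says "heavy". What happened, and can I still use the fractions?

The "heavy" bottle was almost certainly lighter than your 40%, perhaps someone's 30%. A thinner, less viscous gradient lets everything travel farther. Since the subunits and the E. coli control moved too, your peak is still 70S.

To check, put a drop on a refractometer. A 40% w/v solution reads about 35 Brix and 30% w/v about 27, with buffer adding a little. Alternatively, weigh 1 mL, expecting about 1.15 g versus 1.11 g. If the bottle matches your recipe, check the centrifuge log for a warm run, then consider whether the gradients were poured short on heavy solution.

The fractions are probably fine if the 70S is resolved from the 50S, though larger polysomes may have pelleted. The main unknown is the bottle's buffer, so ask its owner about magnesium, salt and additives such as antibiotics. A normal ratio of 70S to subunits suggests the magnesium was adequate.

Pool the center of the peak and exchange it into your own cold buffer today. Shared sucrose can carry RNase, so check for intact 16S and 23S rRNA on a gel before anything demanding, and repeat the prep if they're smeared.

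For the next run, make fresh 40% and keep your usual settings. Leave today's trace out of any comparisons of peak position or polysome content.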